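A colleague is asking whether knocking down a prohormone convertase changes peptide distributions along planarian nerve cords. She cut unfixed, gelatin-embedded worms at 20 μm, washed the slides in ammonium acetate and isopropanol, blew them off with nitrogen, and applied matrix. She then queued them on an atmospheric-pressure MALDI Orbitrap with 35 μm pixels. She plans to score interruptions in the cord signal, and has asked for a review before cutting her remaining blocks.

The nitrogen step should change first. Washed, unfixed planarian sections can crack as they dry, and a crack across a nerve cord would be scored as missing peptide on any spectrometer. The likely cause is capillary pressure from liquid retreating through fine pores. A desiccator only alters the pace of that retreat. Supercritical CO₂ drying removes the liquid–gas boundary altogether, while leaving neuropeptides detectable in place.

She should prepare the remaining sections this way.

1. Photograph each section, then wash it for 10 s in ice-cold 150 mM ammonium acetate and immediately for 30 s in pure isopropanol.
2. Transfer it, still wet, into enough isopropanol to cover it in a critical point dryer, roughly 10 ml. This transfer matters most, because evaporation on the way can do the same damage.
3. Admit bone-dry liquid CO₂ slowly for 90 s, then at normal flow for 30 s.
4. Purge with liquid CO₂ for 4 min, or longer if her dryer still holds solvent.
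5. Keep the chamber above 1200 psi and 31 °C for 4 min.
6. Bleed slowly to 550 psi, with enough warmth to prevent condensation, and vent.
7. Sublime on about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid.
8. Draw peptides into the matrix for 225 s at 85 °C in a humidity chamber holding 1 ml of 5% acetic acid.

Support for this procedure is qualitative, and some tissue may still be lost. She should therefore take a second photograph before coating and look for new cracks or missing regions. She should also confirm that the interference at m/z 1500–1600 has cleared and that known neuropeptides overlie the ganglia seen in nuclear-stained sections. On the slides already prepared, any interruption that coincides with a physical gap should be marked unscorable.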